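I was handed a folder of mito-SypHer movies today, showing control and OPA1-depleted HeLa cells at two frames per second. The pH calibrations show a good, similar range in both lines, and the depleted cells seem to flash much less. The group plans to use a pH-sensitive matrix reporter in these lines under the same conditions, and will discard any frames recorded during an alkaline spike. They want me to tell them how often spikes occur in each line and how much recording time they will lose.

The key step is to match the signal to the quantity requested. They need the frequency and duration of matrix pH spikes, and SypHer measures those directly.

I would worry if they wanted to infer electrical activity. A flash is a pH response to a depolarization, and cells short of OPA1 can keep depolarizing while barely flashing. For that question I would record TMRM alongside SypHer, find events in TMRM, and report their frequency and the fraction that flash. But a depolarization with no pH spike costs this group no frames, so nothing they need is missing from these movies.

I will count flashes as usual. I will mark reversible rises above baseline noise, count each synchronous region once, and divide by minutes recorded, keeping cells with none. The fraction of frames containing a spike gives the expected loss. I will summarize both by independent experiment and label them as pH measurements.

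Laboratories disagree somewhat about flash behavior, so I will check our raw traces in both lines before accepting that the depleted cells have fewer spikes.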